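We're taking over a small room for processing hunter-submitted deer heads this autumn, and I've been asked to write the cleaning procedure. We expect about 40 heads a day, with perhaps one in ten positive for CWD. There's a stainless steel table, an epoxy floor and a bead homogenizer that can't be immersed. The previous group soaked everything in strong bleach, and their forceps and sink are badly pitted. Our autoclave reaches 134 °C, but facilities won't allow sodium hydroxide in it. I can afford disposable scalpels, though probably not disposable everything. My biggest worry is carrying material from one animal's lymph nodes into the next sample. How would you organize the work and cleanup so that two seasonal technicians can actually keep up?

I'd use disposables for whatever touches the nodes and batch the cleaning, with one technician cutting and the other handling clean tubes and records.

- Give each head a fresh pad, outer gloves and scalpel, with a second blade for the node. Freeze half for confirmation.
- Buy 40 cheap forceps and use each once daily. Keep them wet, wash off tissue, which bleach can't penetrate, then soak for five minutes in fresh 40% household bleach (about 20,000 ppm). Rinse promptly to limit pitting, then autoclave at 134 °C for an hour.
- Homogenize in disposable O-ring tubes, wiping them with bleach before loading. Include a known negative per batch.
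- Wash the table and floor daily, bleach for an hour with ventilation, and rinse.

Clear these times and waste disposal with biosafety.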